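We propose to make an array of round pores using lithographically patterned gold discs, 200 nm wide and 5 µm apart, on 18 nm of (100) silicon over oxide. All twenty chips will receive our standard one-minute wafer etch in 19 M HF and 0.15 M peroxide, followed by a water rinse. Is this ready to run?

Clustered catalyst, the usual objection, is dealt with by the patterned spacing. My concern is that a reaction strength has been inherited without a gentler comparison, when forcing a process can trade well-formed products for malformed ones. Tomato tissue engineered to regenerate makes stalled embryos with inducer everywhere, but viable ones from a small local dose.

The dose to question here is peroxide. At this level, gold particles on such films run sideways, cutting narrow slits up to micrometres long, probably because oxidant stays plentiful while oxide blocks descent. Discs may behave differently, but if they follow suit, all twenty arrays would be lost.

I recommend a pilot first. With particles, HF-rich conditions alone don't secure roundness, and peroxide must fall to about 20 mM. Compare your bath with fresh water, 49% HF and 30% peroxide at 160:320:1 by volume, for 60 seconds each under full HF precautions. Look for slits in wide SEM fields and for circular oxide undercuts. Should both baths cut slits, halve the lower peroxide concentration without diluting the HF.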